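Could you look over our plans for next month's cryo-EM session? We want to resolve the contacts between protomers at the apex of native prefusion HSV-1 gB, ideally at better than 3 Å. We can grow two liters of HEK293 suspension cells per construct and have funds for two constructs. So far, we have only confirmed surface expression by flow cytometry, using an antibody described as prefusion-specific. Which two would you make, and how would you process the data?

Most people would reach for H516P, assuming that gB collapses in detergent unless it is stabilized. That would open the very contacts you want to see. The closed trimer shares its need for straight central helices with the postfusion form, so a proline there strands gB in the kinked, primed conformation. N511P does this too, as does the combination H516P/S392C/Q532C/N709V, despite its prefusion label.

Here is what I would do.

1. Make wild type your main construct. Use a signal peptide, an N-terminal affinity tag and residues 31–904. Resist trimming it, because the helix near 90–105 tethers neighboring protomers and the membrane-proximal region secures the fusion loops.

2. Make S392C/A527C your second, with nothing else added. Those residues are adjacent until domain II slides down during priming, so linking them should give uniformly closed trimers. Be sure to use 527, since 532 lies farther along the path of opening. Skip packing mutations such as H534F, which abolishes the closed state.

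3. Solubilize both in DDM/CHS at pH 8, purify through the tag and freeze grids. Give wild type most of the microscope time, and budget for losing about a fifth of its particles to other states.

4. After separating the postfusion rods, classify the remainder again in three dimensions and record each population. Refine the class whose helices are straight and tightly packed beneath an intact apex. Keep apart any with a cracked top, kinked tips and fading tether density.

5. Superimpose the mutant on wild type, and on virion-derived gB if you can. Expect distortion around 392, and report native contacts from wild type. Your antibody cannot replace this comparison, because it may also bind primed gB.

Treat the proportions as a planning guide. The evidence is limited to detergent-solubilized material, and particle picking can overlook aggregated postfusion protein, so check your size-exclusion trace and raw micrographs as well.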